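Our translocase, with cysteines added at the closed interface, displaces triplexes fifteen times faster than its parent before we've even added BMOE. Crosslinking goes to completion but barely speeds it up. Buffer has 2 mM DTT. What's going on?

Most likely your cysteines have already formed a disulfide that locks the closed state, leaving BMOE little to add. Pairs about 4 Å apart can oxidize spontaneously, and 2 or even 10 mM DTT may not keep them open. BMOE does need free thiols, but a disulfide can pass for complete crosslinking on a nonreducing gel or in a thiol count, or form later in the untreated sample.

1. Titrate fresh DTT at 0, 10, 25, 50, 100 and 150 mM against untreated mutant, crosslinked mutant and parent. BMOE links resist DTT, so slowing of only the untreated mutant points to a disulfide. Keep the lowest concentration giving the full effect in all assays, since the bond can reform. To confirm, acid-quench an assay sample, block with excess N-ethylmaleimide under denaturing conditions and run a nonreducing gel.
2. The mutations themselves may favor the closed state or disrupt an autoinhibitory contact. Assay each single mutant and a double alanine or serine version. If these are fast too, the original residues were restraining the motor. Move the cysteines to the rim of the interface and find a pair with parental activity before crosslinking.
3. The parent prep may be mostly inactive. Compare independent preps and titrate both enzymes.

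I would do the DTT and enzyme titrations first, since neither needs cloning. Include earlier time points, because an assay limited by mixing or loading could hide further stimulation, and a control without ATP to catch nuclease contamination.

If DTT was present during crosslinking, it would have competed for BMOE, so confirm that your linked band survives a reducing gel. If it doesn't, reduce thoroughly, desalt and crosslink immediately. Should the activation hold up after full reduction, FRET across the interface can test whether the mutant really is already closed.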